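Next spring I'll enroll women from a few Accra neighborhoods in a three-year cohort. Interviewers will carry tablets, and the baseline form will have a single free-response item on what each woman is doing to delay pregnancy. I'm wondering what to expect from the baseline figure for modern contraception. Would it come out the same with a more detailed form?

I should expect that it may come out lower. At selected sites in Ghana and elsewhere in Africa, adding a description and question for each method usually raises modern reports a few points, and can double those for implants and injectables.

Labs don't all find this, so I'll pilot the extra screens on everyone. Since new reports could be missed use or overreporting, I'll seek consent to compare clinic confirmation of prompt-only and volunteered implants and injectables. My baseline table will show spontaneous and prompted estimates under both most-effective-method and any-use coding.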